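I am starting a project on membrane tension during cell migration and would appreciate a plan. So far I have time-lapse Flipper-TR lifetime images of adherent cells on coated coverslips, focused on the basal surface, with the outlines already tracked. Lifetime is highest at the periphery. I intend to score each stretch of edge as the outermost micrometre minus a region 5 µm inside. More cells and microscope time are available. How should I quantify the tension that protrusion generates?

Change the score first, because it will be positive even at motionless edges. Glass-bound membrane has a lifetime around 0.25 ns below that of unbound membrane, and your outermost 1–2 µm includes unbound membrane rising from the coverslip. Your 5 µm reference also sits within the gradient you want.

1. Add a plane about 3 µm up and segment the upper membrane to measure your own offset.
2. Label sectors as advancing, quiet or retracting, with cutoffs of ±0.2 µm/min.
3. Extend the profiles to 10 µm or more.
4. Record the essential control: shape-matched cells, ideally micropatterned, arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Their profile levels off where the rim ends.
5. At each distance d, compute Δτ(d) = τ_untreated(d) − τ_arrested(d).
6. Compare slopes and absolute lifetimes past the rim. Until you have the control, fit from 2 µm inward.

Protrusive tension appears as an extended, approximately linear fall. Arrest should abolish it while sparing the rim, and 85 µM CK-666 should weaken it.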